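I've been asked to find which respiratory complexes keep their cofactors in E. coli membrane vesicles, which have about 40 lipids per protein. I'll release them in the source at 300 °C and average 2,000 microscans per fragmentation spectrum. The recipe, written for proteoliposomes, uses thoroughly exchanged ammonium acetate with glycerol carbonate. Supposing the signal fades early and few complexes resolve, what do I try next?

My instinct would be more additive, but its strength was chosen for a different material. An aid sized for a heavy load may be unnecessary for a light one, while leaving that sample's own weakness untreated.

Liposomes can have twenty times my lipid to disperse, so I probably need only gentle supercharging. My crowded vesicles also tend to clump, which could explain a fading spray. Pushing harder might leave me with no usable cofactor assignments.

I'll match the agent to my low lipid ratio by replacing glycerol carbonate with plain glycerol. Although normally removed, it both stabilizes membranes and supercharges mildly. I'll start at 5% (v/v) in 500 mM ammonium acetate, with about 300 μg/mL protein. Against a glycerol-free aliquot at identical settings, it should give more resolved complexes and a signal that outlasts the acquisition.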